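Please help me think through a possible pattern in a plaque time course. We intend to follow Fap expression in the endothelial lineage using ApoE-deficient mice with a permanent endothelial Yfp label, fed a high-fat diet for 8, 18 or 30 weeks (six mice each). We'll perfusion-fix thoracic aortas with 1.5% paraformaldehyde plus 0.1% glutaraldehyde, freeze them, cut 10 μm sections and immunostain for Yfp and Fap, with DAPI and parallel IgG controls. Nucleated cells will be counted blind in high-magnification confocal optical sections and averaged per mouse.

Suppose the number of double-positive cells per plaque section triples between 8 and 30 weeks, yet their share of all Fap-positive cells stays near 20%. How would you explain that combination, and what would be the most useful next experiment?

The number of double-positive cells equals the total Fap-positive count multiplied by the labelled share. If the number triples while the share stays at 20%, the whole Fap-positive population must also have roughly tripled. For illustration, 10 of 50 cells would become 30 of 150, with Yfp-negative cells rising from 40 to 120.

One possible distortion is that separate Yfp-positive and Fap-positive cells could lie above one another in a 10 μm section. However, a high-magnification confocal plane is roughly 1 μm thick, thinner than most nuclei, and scoring is tied to nucleated cells. Occasional errors may remain where thin endothelium touches cap cells, but changing the interpretation would require them to account for much of one in five Fap-positive cells. That is unlikely, particularly as plaques thicken and more cells lie away from the lumen.

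Autofluorescence from glutaraldehyde and accumulating ceroid could also mimic double staining. At 0.1% glutaraldehyde it should be manageable, and background strong enough to generate these counts would be evident in the parallel IgG sections.

The likeliest explanation is therefore proportional expansion: as plaques grow, endothelial-lineage and unlabelled Fap-positive cells accumulate at similar relative rates. The endothelial contribution is sustained without becoming more dominant, and incomplete labelling would make 20% an underestimate. Counts cannot show whether endothelial cells keep converting or early converts simply multiply, so the most useful next experiment is clonal tracing. An inducible endothelial Cre with a multicolour reporter, activated before the diet, could be examined at 8 and 30 weeks with Fap staining and a terminal EdU pulse. Enlarging single-colour Fap-positive patches with EdU uptake would indicate expansion of a few founders, whereas increasing numbers of small, independently coloured clones would indicate continued recruitment.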